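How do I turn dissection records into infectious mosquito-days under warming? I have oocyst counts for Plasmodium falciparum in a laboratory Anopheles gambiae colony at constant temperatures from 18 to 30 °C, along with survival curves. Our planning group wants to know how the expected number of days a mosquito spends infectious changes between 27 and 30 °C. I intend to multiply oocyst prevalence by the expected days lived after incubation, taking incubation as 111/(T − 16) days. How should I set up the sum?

Best answer: Your sum needs another factor, the probability C that an oocyst-positive mosquito ever develops gland sporozoites. Heat keeps causing losses after oocysts establish. C is close to one at moderate temperatures but drops sharply above 28 °C, to about one in seven at 30 °C. Omitting it inflates your hot estimate roughly sevenfold and could reverse your conclusion.

1. Model infectious prevalence as p(t) = O × C × F(t), where O is oocyst prevalence and F(t) is the share of successful infections that have finished developing.

2. For now, borrow C from matching temperatures and propagate uncertainty in both O and C. Early losses are not counted twice, because C applies only to mosquitoes with oocysts.

3. To measure it, follow oocyst counts with 10–60 gland dissections daily until prevalence flattens. Development is mostly finished within two weeks at 30 °C but takes around ten weeks at 17 °C. Use bigger samples and one-degree spacing near the extremes.

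4. Fit counts and gland results jointly, with gland positives binomial with probability p(t). Use F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k]. Here μ and k are the mean and dispersion parameters of the zero-truncated negative binomial oocyst loads, and G is the cumulative gamma distribution of development times.

5. Fit temperatures individually before choosing pooled curves, such as separate logit-quadratics for O and C.

6. Compare fitted C with the gland plateau divided by O. Prevalence that is still climbing means delay, while a low plateau means failure.

Then sum p(t) times survival to day t over all days. Your incubation formula approximates median timing at 24–28 °C but runs too long in the cold.

Evidence at 30 °C is limited, and a possible conversion decline in the cold is less certain still, so replicate those feeds. Remeasure for wild mosquitoes, other species or fluctuating temperatures. Sporozoite presence also does not give transmission per bite.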